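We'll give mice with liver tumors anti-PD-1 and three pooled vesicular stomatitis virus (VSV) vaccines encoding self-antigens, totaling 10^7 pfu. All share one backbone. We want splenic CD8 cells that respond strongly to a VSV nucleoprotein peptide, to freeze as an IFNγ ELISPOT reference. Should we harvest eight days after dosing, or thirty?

Splitting the dose three ways might seem a worry, but every vector carries the same nucleoprotein, so that antigen arrives at full dose.

A single early harvest also gives me pause, since a date chosen for brisk responders can miss sluggish ones entirely. Sulfonamide-resistant E. coli mutants, for instance, can be invisible on two-day plates and form colonies within a week. In mice like yours, a self-antigen response at a pooled dose can likewise be undetectable on day 10 and emerge by day 30.

That error requires the thing measured to be slower than the thing that set the schedule. Your peptide comes from the virus, so you are collecting the very response that peaks around days 7–10. Waiting a month would give it time to contract. Harvest on day 8, purify the CD8 cells, run your usual peptide and unstimulated wells, and freeze the rest. You need no late cohort.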